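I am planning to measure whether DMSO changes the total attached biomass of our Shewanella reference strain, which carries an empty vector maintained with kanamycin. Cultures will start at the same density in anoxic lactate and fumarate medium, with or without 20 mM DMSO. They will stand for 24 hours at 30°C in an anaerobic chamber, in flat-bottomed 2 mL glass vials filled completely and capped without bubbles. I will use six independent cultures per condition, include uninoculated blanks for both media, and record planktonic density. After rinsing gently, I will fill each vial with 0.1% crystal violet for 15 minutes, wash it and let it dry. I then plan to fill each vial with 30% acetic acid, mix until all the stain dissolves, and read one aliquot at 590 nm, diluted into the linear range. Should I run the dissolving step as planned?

Your reading will represent total attached biomass only if the acid reaches all the stained glass and ends up at the same volume in every vial. That matters here because DMSO is another electron acceptor for Shewanella and could change where the cells settle as well as how many attach. A small volume of acid covering only the bottom could mistake a shift onto the walls for a loss of biofilm. But you are filling the vial at the growth, staining and dissolving steps, so the floor and walls are all sampled wherever the cells sit. With no headspace, you also have no air interface at which a pellicle could form and then be lost.

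Is one aliquot enough? Once the dye has dissolved and been mixed, the solution is uniform, so one aliquot represents the vial. Thirty percent acetic acid is a good solvent for bound crystal violet, and matching vials filled alike will differ little in volume. The full 2 mL dilutes the signal more than a small extraction would, but it does so equally in both conditions, and your dilution step handles readings at the high end.

Crystal violet does bind somewhat to glass, and medium components can leave stainable deposits, but your blanks for both media measure those contributions. Kanamycin and the vector are common to both groups. DMSO may also change growth, which your planktonic readings will help you interpret, although they have no bearing on how you dissolve the stain. Any cells on the cap fall outside a measurement of the glass, and that small surface is treated alike throughout.

So yes, run the dissolving step as planned. I see no feature of it likely to create or hide a meaningful DMSO effect, and six independent cultures will show you how much scatter the handling adds. Since a full vial mixes poorly by swirling, pipette up and down before taking the aliquot, and otherwise leave the procedure alone.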